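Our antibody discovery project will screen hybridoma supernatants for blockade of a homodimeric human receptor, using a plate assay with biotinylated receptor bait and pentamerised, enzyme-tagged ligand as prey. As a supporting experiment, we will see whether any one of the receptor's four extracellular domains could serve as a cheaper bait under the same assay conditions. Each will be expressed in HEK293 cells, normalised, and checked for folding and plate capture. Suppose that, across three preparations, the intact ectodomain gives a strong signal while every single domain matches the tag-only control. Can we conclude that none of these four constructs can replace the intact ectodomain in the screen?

The claim I have to test is narrow: whether these four constructs work as bait in this particular assay. I first want to exclude a failed preparation. The domains are made in human cells, normalised, and checked for folding and capture, so missing or grossly misfolded bait is an unlikely explanation. Three preparations make a one-off accident unlikely too, and the strong ectodomain signal shows that the prey, enzyme and plates work.

Could a domain still bind the ligand without my seeing it? Certainly. A monovalent interaction in the micromolar range typically lasts seconds or less, while washing takes minutes. Pentamerisation extends that lifetime greatly, but a domain carrying only part of the binding surface may still fall short. Losing about 3 kcal/mol of contact energy weakens binding over a hundredfold. The site might span two domains or require the receptor dimer, or a domain only a few nanometres long might sit too close to the capture surface for the prey to reach it.

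Those possibilities would stop me from saying that no single domain binds the ligand, or that dimerisation is required. But each is simply a reason why the construct fails under the conditions the screen will use. A longer linker or forced dimer would be a new construct, and more prey or gentler washing would be a different assay.

I also wonder whether a small real signal could be hiding in the scatter of the tag-only control. It could, but a blocking screen needs a window several standard deviations wide to recognise inhibition in individual wells. A signal indistinguishable from background across three preparations cannot provide that, and variable hybridoma supernatants would only add noise.

I see no appreciable risk of discarding a usable bait here. None of these four constructs can replace the intact ectodomain under these conditions, and the screen should go ahead with the intact protein.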